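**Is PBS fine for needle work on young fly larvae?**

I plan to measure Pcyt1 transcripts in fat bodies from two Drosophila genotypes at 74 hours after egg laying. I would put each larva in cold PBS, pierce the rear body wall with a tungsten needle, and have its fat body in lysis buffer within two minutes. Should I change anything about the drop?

**Best answer:** PBS is the right choice. Puncturing larvae of this age in buffer can send gut and fat body out through the hole, which matters when the animal must recover for sampling hours later. That is when mineral oil is worth trying.

Your fat bodies go into lysis buffer within two minutes, so this is a terminal dissection, and you want the organs out anyway. Open each larva in cold PBS, separate the fat body from the gut, and lyse it as planned.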